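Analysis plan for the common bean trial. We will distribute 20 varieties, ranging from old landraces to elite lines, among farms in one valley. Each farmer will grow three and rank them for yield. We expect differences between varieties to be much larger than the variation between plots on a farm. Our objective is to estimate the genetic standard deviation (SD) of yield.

We will estimate variety means from the ranks, then estimate their spread with precision weights. With limited replication, this procedure tends to understate genetic SD once it reaches about twice the residual SD, probably because consistent winners and losers receive huge variances and almost no weight. About 30 farms per variety would suit a lower ratio, but our material may need over 100. We will therefore aim for 120 farms per variety, or 800 in total. If recruitment falls well short, we will weigh the harvests and estimate genetic SD from those measurements.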